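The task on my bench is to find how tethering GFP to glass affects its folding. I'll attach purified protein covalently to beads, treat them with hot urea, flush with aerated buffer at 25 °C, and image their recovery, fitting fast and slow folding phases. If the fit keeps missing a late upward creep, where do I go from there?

I'm allowing the signal only two sources, by decree. If there are more, the free parameters will shift to make up the difference. It's like calibrating a voltage dye with borrowed ion permeabilities: errors in the borrowed numbers reappear as the dye's fitted sensitivity.

Here the slow folding rate would take the strain, coming out too low, and I'd accuse the glass of hindering folding. But GFP in solution can creep too, with no deliberate reduction. That phase is typically 10–20% of recovery at roughly 0.02 min⁻¹, and probably reflects immature chromophores maturing. Whether it explains a creep on beads needs checking.

For each variant I tether, I'll denature matching beads with 5 mM dithionite, flush it out, and time reoxidation. I'll image both sets for five reoxidation half-times and fit the creep as a third exponential, rate free. A mismatch would send me looking for trapped or aggregated protein. With a match, I'll list the creep as maturation and keep it out of the folding fractions.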